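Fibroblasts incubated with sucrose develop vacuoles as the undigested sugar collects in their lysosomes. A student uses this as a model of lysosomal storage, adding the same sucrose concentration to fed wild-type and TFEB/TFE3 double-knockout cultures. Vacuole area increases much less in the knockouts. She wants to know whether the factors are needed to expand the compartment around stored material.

Before losses matter, load ≈ uptake coefficient × concentration × time. If expansion ≈ sensitivity × load, equal exposures confound sensitivity with uptake. Fed double knockouts can accumulate less dextran and no detectable added cholesterol from liposomes, so sucrose delivery may also fail.

Only equal loads isolate sensitivity. First measure labeled sucrose per milligram of protein in washed cells, subtracting vehicle background. Then try knockout concentration = wild-type concentration × (wild-type load ÷ knockout load), controlling for osmolarity. Confirm that loads match before comparing vacuoles. Reports of reduced uptake are mixed, so check your cultures.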